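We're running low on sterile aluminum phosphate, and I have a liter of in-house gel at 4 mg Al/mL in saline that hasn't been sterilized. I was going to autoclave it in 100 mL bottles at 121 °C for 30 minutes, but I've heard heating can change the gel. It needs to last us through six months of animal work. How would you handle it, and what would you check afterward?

Autoclaving is reasonable, but try one bottle first. Aluminum phosphate stays amorphous, though its pH and adsorption capacity can fall somewhat.

Resuspend thoroughly while dispensing, leave headspace, loosen the caps and run one liquid cycle. Thirty minutes is reasonable, provided the liquid gets at least 15 at 121 °C. Avoid repeat autoclaving.

Compare pH, particle size, redispersion, aluminum content and binding of your antigen against unheated gel and your current stock. If acceptable, process the rest together and test sterility and endotoxin, which autoclaving won't reliably remove. Otherwise, buy sterile gel, since it cannot be sterile filtered.

Store at a consistent 4 to 25 °C, never frozen, and recheck pH and binding at three and six months. Switch lots between studies, so each prime and boost match.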